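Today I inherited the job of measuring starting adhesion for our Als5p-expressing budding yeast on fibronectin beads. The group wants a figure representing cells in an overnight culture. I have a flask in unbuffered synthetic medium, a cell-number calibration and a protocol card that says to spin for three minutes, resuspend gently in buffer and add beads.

These counts arise when adhesins hold cells to beads and to each other, and Als5p holds better after experiencing force. So my number will record the preparation as well as the culture. The card never calls for vortexing, but its one spin and resuspension could add well over half to the signal.

I only need that spin to change the liquid. For today's flask, I can check the pH and assay it as it stands. For controlled pH, I will regrow in buffered medium.

I'll sacrifice an aliquot for density, barely swirl the flask, and ease 1 mL into each tube. Then I'll add a tenth as many beads as cells, shake for exactly ten minutes at 170 rpm, and count what the magnet recovers after one gentle rinse.

I don't know that our spin has the usual effect, so I'll compare untouched cells with cells pelleted and returned to their own medium, using triplicates from two cultures. I will report the untouched value, and keep the card's transfer only if the two agree.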